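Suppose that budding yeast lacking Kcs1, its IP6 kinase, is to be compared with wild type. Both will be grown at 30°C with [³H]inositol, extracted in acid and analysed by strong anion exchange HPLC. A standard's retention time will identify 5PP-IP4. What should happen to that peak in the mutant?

Here one coordinate must identify a molecule among many close relatives. Any that travel together will be recorded under the expected name. In polyploid plants, for example, PCR can copy a same-sized stretch of a related gene, so an intact allele seems present after both copies are disrupted.

A labelled relative could likewise inflate 5PP-IP4 and suggest that synthesis survives the deletion. In a pyrophosphate-rich human line, losing all IP6 kinases strongly lowers this peak but leaves an unidentified remnant, while an earlier peak, I(2,3,4,5,6)P5 or its enantiomer, rises. For yeast, that pattern is only a suspicion.

To test it, run standards for both peaks, collect fine fractions and integrate each separately. Normalise to lipid counts and calculate mutant-to-wild-type ratios in at least three experiments. Leave any remnant unnamed, and use DIPP phosphatase digestion to test whether it contains a pyrophosphate.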